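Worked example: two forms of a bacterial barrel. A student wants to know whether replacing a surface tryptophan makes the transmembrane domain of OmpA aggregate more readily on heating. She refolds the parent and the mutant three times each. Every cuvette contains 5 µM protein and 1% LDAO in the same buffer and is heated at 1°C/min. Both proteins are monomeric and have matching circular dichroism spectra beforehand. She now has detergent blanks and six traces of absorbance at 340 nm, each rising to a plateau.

Compare the fitted midpoints directly, judging their difference against the variation between refoldings.

Such a comparison can mislead when samples share only a detergent-to-protein ratio. Scaling up both components can delay aggregation, apparently because the gain from detergent exceeds the penalty from protein. Untangling those effects takes one concentration series at constant detergent and another at constant ratio. Here, however, every cuvette held 5 µM protein and 1% LDAO and followed the same ramp. Neither concentration nor heating rate can account for a difference, and no additional series is needed.

The analysis proceeds in the ordinary way.

1. Subtract the detergent blank from each trace.
2. Fit each corrected trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. Here A0 is the starting absorbance, ΔA is the total rise, Tm is the apparent midpoint and w describes the breadth of the transition.
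3. Inspect the residuals to confirm that the curve follows the baseline, rise and plateau.
4. Calculate the mean and standard deviation of the three midpoints for each protein, treating each refolding as one replicate.
5. Subtract the parent mean from the mutant mean. The standard error of this difference is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the two standard deviations. Multiply it by the appropriate t value, using Welch's degrees of freedom, to obtain the half-width of a 95% confidence interval.
6. Report the difference and its interval together with the buffer, both concentrations and the heating rate.

An interval wholly below zero means that the mutant aggregates at a lower temperature under these conditions. An interval spanning zero means that the experiment has not resolved a difference. In either case, the conclusion concerns resistance to aggregation during heating, since an irreversible transition does not give an equilibrium stability.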